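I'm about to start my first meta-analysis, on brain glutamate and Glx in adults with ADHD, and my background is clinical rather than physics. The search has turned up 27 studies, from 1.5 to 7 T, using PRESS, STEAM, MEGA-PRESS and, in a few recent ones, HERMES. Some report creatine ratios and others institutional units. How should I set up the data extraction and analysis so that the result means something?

I'd pool bias-corrected standardised mean differences (Hedges' g) separately for each brain region, keeping glutamate and Glx apart. Comparing patients with controls within each study removes the units, though not every methodological difference. Choose one primary outcome, such as anterior cingulate Glx, and register it on PROSPERO before extracting.

Have two people extract one row per study, region and metabolite, with means, SDs, sample sizes, age, sex, medication and comorbidity. Add field strength, sequence, echo time, reference, linewidth, tissue correction and quality exclusions, using MRS-Q for appraisal. Institutional units usually mean water referencing, but check. For MEGA-PRESS and HERMES, record whether values came from difference, edit-OFF or sum spectra, since these agree imperfectly. Glutamate is poorly separated from glutamine at 1.5 T, so treat it as Glx there.

Use random effects with REML and Hartung-Knapp intervals, for example in R's metafor. Count each cohort once per analysis, preferring water-referenced values because creatine may itself differ. If you combine regions, use a multilevel model. Log response ratios are a good cross-check and convert to percentage differences.

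Plan sensitivity analyses by reference, medication and edited versus unedited acquisition. HERMES Glx can rank people differently from short-TE PRESS, which standardising won't fix, and tends to be noisier, especially from the sum spectrum, which shrinks g. Given a choice, take short-TE PRESS, then the GABA difference spectrum. This varies between labs, so compare control groups' SD/mean across methods and rerun without HERMES. Meta-regression needs roughly ten studies per moderator, and with only two or three in a region I'd simply describe them.

Watch for standard errors reported as SDs and overlapping cohorts, and email authors early for unreported null results.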